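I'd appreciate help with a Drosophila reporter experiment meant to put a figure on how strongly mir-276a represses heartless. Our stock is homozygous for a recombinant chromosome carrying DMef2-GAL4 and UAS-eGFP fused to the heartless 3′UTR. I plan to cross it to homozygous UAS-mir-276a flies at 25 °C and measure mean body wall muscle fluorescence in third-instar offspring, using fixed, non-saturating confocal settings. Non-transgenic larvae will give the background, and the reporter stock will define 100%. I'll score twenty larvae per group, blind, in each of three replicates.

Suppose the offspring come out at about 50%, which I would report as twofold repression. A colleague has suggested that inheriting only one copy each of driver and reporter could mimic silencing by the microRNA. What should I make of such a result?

Your colleague is right, and you could not report that result as twofold repression. A reading of about 50% is one you could easily get if mir-276a did nothing to the heartless 3′UTR.

The stock that defines 100% has two copies of both DMef2-GAL4 and the reporter, while the offspring have one of each. Halving the reporter dose should roughly halve the fluorescence. Halving the driver may lower it further, towards roughly a quarter if GAL4 is limiting. One copy of each should still give a readily visible muscle signal, so dosage would not explain complete disappearance, but its expected effect is at least as large as the one you hope to measure. The UAS-mir-276a transgene also adds binding sites that may compete for GAL4, which would push in the same direction.

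Blinding, fixed settings and replication will make the 50% precise, but they cannot remove a difference built into the genotypes. Nor can you correct it by calculation, because you do not know how expression scales with driver dose.

Instead, cross the reporter stock in parallel to flies carrying a neutral UAS construct, ideally a scrambled or seed-mutant microRNA at the same insertion site and in the same background. Use the same cross direction and temperature, and let those offspring define 100%. Both groups will then have one driver, one reporter and one additional UAS transgene. The background-subtracted control signal divided by the background-subtracted mir-276a signal is your fold repression. To show that the effect is direct, repeat the comparison with a reporter whose predicted mir-276a sites are mutated, which should lose the repression.

If the mir-276a larvae are half as bright as the matched controls, you have twofold repression. If both sit near 50% of the homozygous stock, the drop was due to dosage.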